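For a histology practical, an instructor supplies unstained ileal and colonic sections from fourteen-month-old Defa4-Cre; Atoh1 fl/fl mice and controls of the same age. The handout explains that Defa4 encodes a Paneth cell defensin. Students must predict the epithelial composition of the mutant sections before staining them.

**1. What should the ileum contain?**

Expect mostly enterocytes. Although the driver suggests selective Paneth loss, aging mutants also lose goblet and enteroendocrine cells, which likewise need Atoh1.

**2. Does the colon follow suit?**

No, its secretory lineages should persist. The model loses cell type specificity while keeping regional specificity.

**3. How should the prediction be checked?**

Evidence on timing is thin, so validate at the age of use. Compare lysozyme, MUC2, and chromogranin A staining with the controls in both regions. Selectivity in young mice cannot establish selectivity at fourteen months.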